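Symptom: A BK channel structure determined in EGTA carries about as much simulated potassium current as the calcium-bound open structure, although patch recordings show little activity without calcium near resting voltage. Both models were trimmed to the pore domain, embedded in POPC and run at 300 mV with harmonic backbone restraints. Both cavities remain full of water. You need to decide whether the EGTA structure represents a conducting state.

Most people first extend the runs or make sure the side chains are free. Neither lets the inner helices move together, which drying can require. Instead, restart both systems from their hydrated coordinates with all protein position restraints off. Allow at least 200 ns without a field, until helix separation and water content stabilize, then repeat the voltage replicas unrestrained. Look for slight, reproducible narrowing in the EGTA model alone, with its tetramer intact. If its hydration and current both drop far below the control, report the relaxed state as non-conducting, even though some water remains.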